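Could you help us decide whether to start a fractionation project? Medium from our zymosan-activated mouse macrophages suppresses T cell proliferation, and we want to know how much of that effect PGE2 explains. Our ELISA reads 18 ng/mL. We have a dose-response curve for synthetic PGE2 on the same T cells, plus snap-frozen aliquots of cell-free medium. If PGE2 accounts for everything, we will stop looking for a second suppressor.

Most people would locate 18 ng/mL on the curve and compare predicted with observed suppression. That could end your search too soon. PGE2 ELISAs can overread activated macrophage medium, probably by recognizing related cyclooxygenase products, so you might credit PGE2 with another mediator's activity. Losing the signal with a COX2 inhibitor would not prove specificity, because those products fall too.

Base the decision on liquid chromatography with tandem mass spectrometry (LC-MS/MS).

1. Reserve one frozen aliquot per culture for ELISA. Add 2.5 ng of PGE2-d4 to 1 mL of its partner before extraction to correct for losses. Prepare medium blanks and known PGE2 spikes too.
2. Extract successively with acidified isopropanol plus hexane, hexane alone, and chloroform plus methanol. Dry the pooled organic phases and take them up in 100 µL methanol.
3. Establish with authentic standards that your C18 column resolves PGE2 from PGD2, which shares its transition. Record m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4 in negative mode.
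4. Require seven or more points per peak and a signal-to-noise ratio of five or more.
5. Turn the PGE2/PGE2-d4 area ratio into nanograms using standards run alongside. Divide by the original milliliters and multiply by 2.84 for nM.
6. Allow for the medium's dilution in your T cell wells, then read the predicted suppression from your curve. If the medium suppresses clearly more, PGE2 alone is insufficient and further searching is justified.

Not every laboratory finds an ELISA excess, so calculate ELISA divided by LC-MS/MS for your pairs. Values close to one support the kit under these conditions. Otherwise, keep it for trends in overall prostaglandin output.

Without mass spectrometry, regard 18 ng/mL as immunoreactive prostaglandins and a probable upper estimate. Test threefold dilutions spanning roughly a hundredfold below it, and leave open the possibility of a second suppressor.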